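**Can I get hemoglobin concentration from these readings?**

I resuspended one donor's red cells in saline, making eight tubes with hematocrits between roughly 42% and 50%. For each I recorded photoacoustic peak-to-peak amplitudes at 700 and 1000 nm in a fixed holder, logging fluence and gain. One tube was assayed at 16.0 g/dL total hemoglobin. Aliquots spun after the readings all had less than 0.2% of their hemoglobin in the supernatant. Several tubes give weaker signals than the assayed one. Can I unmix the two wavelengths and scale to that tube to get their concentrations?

**Best answer**

Yes, ordinary unmixing suits these samples.

That calculation becomes misleading when a substantial share of the cells in concentrated blood have burst. Near-infrared amplitude then falls even though all the hemoglobin remains in the tube, and apparent hemoglobin drops about 1% for each percent lysed. It ends up tracking the intact cells.

Your supernatants rule this out. With less than 0.2% of the hemoglobin outside the cells after measurement, hemoglobin in intact cells and total hemoglobin are practically the same quantity. Go ahead as you planned.

1. Divide each amplitude by its incident fluence and linear receiver gain, giving P700 and P1000.
2. Look up the extinction coefficients of deoxyhemoglobin and oxyhemoglobin at both wavelengths, using the same units throughout.
3. For each tube, solve P700 = εHb(700)·a + εHbO2(700)·b and P1000 = εHb(1000)·a + εHbO2(1000)·b.
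4. Add the two components to get T = a + b. Call the assayed tube's value T0.
5. Calculate each concentration as 16.0 × T/T0 g/dL. For example, a ratio of 0.90 would give 14.4 g/dL.
6. Repeat the readings with the holder in the same position, gently remixing beforehand because red cells settle. Report the mean and spread for each tube.

Use T for the scaling, because either amplitude alone also depends on oxygenation, which may differ between your tubes.

As with any single-point calibration, you are assuming a proportional response over your working range. You can check that by running your hemoglobin assay on the tube with the lowest T. If it disagrees by more than your replicate scatter, use a short dilution series as the calibration curve.

You can read the tubes with lower T as containing less hemoglobin per unit volume, just as you would expect from suspensions made with fewer cells.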